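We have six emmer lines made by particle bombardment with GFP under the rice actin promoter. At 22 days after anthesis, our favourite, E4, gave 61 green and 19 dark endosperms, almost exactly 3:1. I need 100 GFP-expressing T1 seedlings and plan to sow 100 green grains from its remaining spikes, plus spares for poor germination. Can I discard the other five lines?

Keep all six for now. E4's ratio fits one locus expressed in endosperm, but even among such lines, expect about one in five to segregate differently in embryos. Green endosperm can accompany a dark seedling despite the actin promoter.

From each line, isolate embryos 20–25 days after anthesis, taking about 30 from green grains and some from dark ones. Germinate them for a few days and record each beside its own endosperm score.

Divide the number green in both tissues by the number of scored pairs with green endosperm. Then divide 100 by that fraction to get the grains needed, and add your germination allowance. If all 30 agree, the 95% upper limit on failure is still about 3/30, or 10%.

Until then, pencil in nine expressing seedlings per ten green grains, or about 112 grains. That average may not transfer to your cultivar, and an occasional line gives none at all. Advance the lines whose tissues agree, pick your hundred by seedling fluorescence, and check again in the T2.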